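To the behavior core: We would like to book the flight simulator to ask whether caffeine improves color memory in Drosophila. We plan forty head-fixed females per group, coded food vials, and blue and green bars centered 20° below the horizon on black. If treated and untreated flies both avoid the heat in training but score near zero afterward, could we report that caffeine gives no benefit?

Thank you for the details. Your conclusion would rest on cues shown in a single part of the visual field. When a location supports little memory, treatments can look identical there because all scores sit at the floor. Good training performance doesn't exclude this, as escaping ongoing punishment requires no lasting association.

Low bars on black are such a location for flies, although the cause hasn't been identified. Color memory can vanish there while discrimination changes little. Two zero scores could therefore reflect the panorama, and you might dismiss a compound that helps under workable conditions.

Please revise the request to center the bars 20° above the eye's equator. We would use four alternating bars, 40° wide and 20° high, and level each head under the measuring eyepiece so that pitch doesn't undo the change. Since the best angle may vary with strain and rig, allow extra untreated flies for a pilot from −20° to +30° in 10° steps. We will pick the height by heat-off preference, confirm memory in a fresh batch, and run the caffeine comparison there.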